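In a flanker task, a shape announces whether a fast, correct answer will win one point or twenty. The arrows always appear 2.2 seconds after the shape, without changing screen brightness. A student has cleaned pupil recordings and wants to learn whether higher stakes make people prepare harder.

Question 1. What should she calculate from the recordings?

She should regress pupil size on time from about 700 ms before the arrows until 300 ms after, then compare each person's slopes between stakes. Steeper rises suggest greater preparation.

Question 2. Why might mean size against a pre-cue baseline show nothing?

People seem to mobilise effort at the last moment, and the pupil responds slowly, so traces can climb at different rates while their heights barely differ.

Question 3. Is that window firmly established?

No, its support is limited. She should shift it modestly and check that the effect keeps its direction.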